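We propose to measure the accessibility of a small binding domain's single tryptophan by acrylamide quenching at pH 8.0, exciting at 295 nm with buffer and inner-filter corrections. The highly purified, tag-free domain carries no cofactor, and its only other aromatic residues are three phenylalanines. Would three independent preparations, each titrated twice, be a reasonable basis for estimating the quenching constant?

Review: Replication is worthwhile only if the light belongs to the residue named. A second emitter in the same band would bias every run alike. This pH and wavelength bring tyrosinate to mind, since tyrosines in some proteins ionize near pH 8, emit at 340-345 nm and mix their own accessibility into the slope.

That requires a tyrosine, however, and this domain has none. Phenylalanine is not appreciably excited at 295 nm, and there is no cofactor to consider, so the buffer blank is adequate.

I support the design as it stands. Fit each Stern-Volmer plot, average the duplicates within each preparation, and report the mean and spread of the three values.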